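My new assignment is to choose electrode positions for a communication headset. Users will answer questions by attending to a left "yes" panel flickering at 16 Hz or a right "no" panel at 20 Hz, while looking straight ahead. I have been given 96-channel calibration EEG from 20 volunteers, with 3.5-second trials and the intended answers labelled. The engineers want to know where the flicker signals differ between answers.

My instinct is to put sensors where each panel's signal is biggest, presumably contralateral to it. But the headset needs a signal that changes with attention, and that change can be ipsilateral. Ranking channels with both answers pooled would avoid circularity and still might discard the useful ones. I have no independent data locating the attention effect, so I need a cluster-based permutation test on all 96 channels.

First I'll remove the opening half second, then detrend and Fourier transform the last three seconds, which fit whole cycles at both rates. With F as the complex coefficients across trials, I'll get evoked power from |mean(F)|² and phase coherence from |mean(F/|F|)| for each channel, panel and answer. Subtracting ignored from attended gives me four maps per volunteer.

Next I'll build a neighbour list from the cap layout and confirm that it joins the hemispheres. I'll calculate paired t-values, keep those at p < .05, and sum touching channels whose signs agree. For the null distribution, I'll invert whole volunteer maps at random 5,000 times and save the biggest absolute cluster sum from every round. Its 95th percentile is the cutoff for one test, but with four I'll require a cluster p below .0125.

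To compare power with coherence, I'll average within clusters and use (attended − unattended)/(attended + unattended), taking the square root of power first. Each volunteer's channels must come from the other nineteen, or selection will flatter the estimate.

I shouldn't simply bet on the ipsilateral side either. Support for that pattern is slim, and contralateral gain does happen. I'll draw both condition maps next to their difference. Matching shapes would fit simple gain, while a displaced difference would suggest a changed topography. Cluster edges aren't exact, so I'll give the engineers candidate regions to check in fresh recordings.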